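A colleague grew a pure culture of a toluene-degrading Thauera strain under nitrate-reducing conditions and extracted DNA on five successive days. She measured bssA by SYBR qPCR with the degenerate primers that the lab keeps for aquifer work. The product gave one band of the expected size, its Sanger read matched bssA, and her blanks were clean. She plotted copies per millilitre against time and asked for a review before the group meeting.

Start by asking what DNA was in the tube, because that decides how much a band and a Sanger read can establish. Here it came from a single strain, so her checks are adequate and she can present the plot.

The same primers would deserve more suspicion in aquifer DNA. Among thousands of genomes, degenerate primers can amplify many unrelated genes, all of which SYBR counts. Products of similar length share a band, and each may be too rare to disturb a Sanger trace. Such counts should be treated as possibly inflated until the products have been deep-sequenced and compared with uncontaminated samples.

One genome offers few alternative priming sites, and a substantial side product would usually show in the gel or trace. She therefore has no need for deep sequencing. She should read copies per reaction from her standard curve as usual, multiply by the elution volume divided by the template volume, allow for any dilution, and divide by the millilitres of culture extracted.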